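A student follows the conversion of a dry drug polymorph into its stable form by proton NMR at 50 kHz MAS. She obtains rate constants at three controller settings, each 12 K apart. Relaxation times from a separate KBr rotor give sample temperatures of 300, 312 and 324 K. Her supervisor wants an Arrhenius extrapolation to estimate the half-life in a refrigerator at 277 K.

**1. Her temperatures rise exactly as the settings do. Why could the prediction still be wrong?**

The difference between gas and sample temperature need not stay constant, so equal steps confirm nothing. Bromine T1 responds weakly here, with a 2% error worth about 4 K, and she is above its calibrated range. It can depart from the KBr shift temperature by about 10 K and overestimate a span by half. Such a stretch would lower her activation energy by about a third, while an offset would misjudge how far away 277 K lies. Both errors enter the half-life exponentially.

**2. What should she measure before extrapolating?**

She needs three readings at every setting, with her original speed and gas flows. Units are kelvin, seconds and ppm.

- She finds the relaxation temperature by solving T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.
- She finds the ⁷⁹Br shift temperature from T = T_ref − (δ − δ_ref)/0.025, removing field drift and using a slowly spun reference of known temperature.
- Most importantly, she runs neat methanol in a sealed rotor, since her powder has no water signal to use. The distance Δ between its hydroxyl and methyl lines yields T = 409.0 − 36.54Δ − 21.85Δ², good for about 180–330 K.

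The evidence across laboratories is mixed, so she must make this check herself and cannot borrow a correction.

**3. How does she reach a defensible half-life?**

She judges absolute temperatures and spans as separate questions. If either KBr span lies within 1–2 K of methanol's, she adopts methanol without averaging in the outlier. She then fits ln k against 1/T, evaluates k at 277 K and, for first-order conversion, calculates the half-life as (ln 2)/k. If no two thermometers agree, she gives the range of half-lives from all three. Her report identifies the scale, lists the discrepancies and notes that external standards miss sample-specific radiofrequency heating.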